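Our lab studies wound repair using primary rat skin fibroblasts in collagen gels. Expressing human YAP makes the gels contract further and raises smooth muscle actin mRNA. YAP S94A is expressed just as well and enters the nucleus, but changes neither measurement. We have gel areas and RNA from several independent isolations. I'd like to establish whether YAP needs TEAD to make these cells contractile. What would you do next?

Most people would reach for the stored RNA and show that S94A no longer induces standard TEAD targets. That would confirm one defect without excluding others. The mutation also weakens association with SRF, a major regulator of contractile genes, so loss of either partner could explain your gels. In mammary cells, the mutant and TEAD depletion can even push a response in opposite directions. The evidence there is slim, and your fibroblasts need their own test.

Make that test a TEAD knockdown with YAP left intact.

First, measure Tead1 through Tead4 and choose rat-matched shRNAs that together cover those expressed.

Second, split each isolation into vector and wild-type YAP groups, and give each group control or Tead shRNA. Include Srf shRNA if cells permit. Cast the gels with equal numbers of viable cells.

Third, verify that Tead knockdown lowers Cyr61 and Ankrd1. Continued contraction means nothing if they stay up. Skip Ctgf, which both factors regulate.

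Fourth, express contraction as area lost and take YAP minus vector in each background. Divide the value under knockdown by the value under control shRNA. Repeat separately for actin mRNA, since the two may have different requirements. A quotient close to zero supports dependence, one around or above one argues against it, and a middle value suggests partial dependence or insufficient depletion. Remaining TEAD is always a caveat. Check raw areas and cell health, particularly with Srf shRNA, since cells unable to contract at all would also score zero.

Fifth, restore shRNA-resistant TEAD to verify specificity, comparing it with forms that cannot bind DNA or YAP.

Finally, if contraction survives TEAD loss, use target-set enrichment among early YAP-induced genes to choose other factors to deplete. A convincing candidate should associate less with S94A, and its removal should reduce YAP at target promoters.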